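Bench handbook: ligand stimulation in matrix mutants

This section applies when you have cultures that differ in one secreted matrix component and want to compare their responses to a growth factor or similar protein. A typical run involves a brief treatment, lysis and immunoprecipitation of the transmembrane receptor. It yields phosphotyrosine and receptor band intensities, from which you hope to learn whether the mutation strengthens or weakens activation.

1. Always seed additional dishes to measure surface receptor. Matrix mutations can change the pool available to ligand at constant total expression, so phospho/total alone can conceal altered activation.
2. Withhold ligand from these dishes, because stimulation can remove receptors from the membrane.
3. Apply impermeant biotin, quench, lyse and isolate with streptavidin. Run no-biotin and cytosolic-protein controls to establish that capture is surface-specific.
4. Record isolated receptor over a genotype-independent surface control as S, which corrects for loading. Record input receptor as T to catch expression changes.
5. Record phospho/total from treated dishes, minus vehicle, as R, which isolates the induced signal.
6. Normalize all three to wild type and calculate R × T/S within each replicate. Multiplying by T recovers overall phosphorylation, and dividing by S relates it to reachable receptor.
7. Publish R and S with this index so that readers can see opposing effects.

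Skip the correction for receptors activated intracellularly. It has been tested only narrowly and assumes that phosphorylation scales with starting surface abundance, so check conclusions with a rescue and a functional readout.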